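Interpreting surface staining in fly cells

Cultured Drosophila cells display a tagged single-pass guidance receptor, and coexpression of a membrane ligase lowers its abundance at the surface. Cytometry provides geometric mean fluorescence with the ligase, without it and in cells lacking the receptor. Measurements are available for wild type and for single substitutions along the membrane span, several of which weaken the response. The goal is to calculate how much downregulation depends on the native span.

Every mutant here retains the rest of the native helix, so none tests whether that sequence can be dispensed with.

Call staining with ligase P, without ligase M, and background B. The available logarithmic signal is log M − log B, of which log P − log B remains. The fraction removed is therefore S = 1 − (log P − log B)/(log M − log B).

Schematically, a mutation lowers S by L + I, where L reflects losing the native side chain and I reflects interference from its substitute. One measurement cannot determine both terms. Replication only sharpens their sum, and conservative chemistry does not guarantee that I is zero.

To test L, remove the native side chains together. Build an equal-length polyvaline span, preserving boundary anchors, juxtamembrane regions and cytoplasmic lysines. Verify comparable surface expression, then compare S with wild type and a resistant tail truncation.

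If S matches wild type, the replaced side chains are dispensable, leaving interference as the probable explanation. If S collapses, a requirement is supported, especially when another ligase still acts. Unchanged valines need a second scaffold, such as polyleucine. Neither outcome establishes physical contact.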